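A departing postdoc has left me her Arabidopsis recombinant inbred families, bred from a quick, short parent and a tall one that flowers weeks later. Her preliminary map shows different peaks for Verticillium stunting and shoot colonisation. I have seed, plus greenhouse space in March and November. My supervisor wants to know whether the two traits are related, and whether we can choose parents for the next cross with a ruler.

My first instinct is to say that different peaks mean unrelated traits. But these families will mature weeks apart, and both traits could follow that. If slow families are more stunted and less colonised, the ruler will favour those that let the fungus spread. I need to work out that path first.

I'll record days to maturity, D, in mock-inoculated plants, because infection speeds up slow families disproportionately. For height, H, I'll divide each family's inoculated mean by its control mean, which allows for inherited shortness.

I'll score colonisation, C, as each family ripens its first fruit. Shoot invasion starts around flowering, so a single harvest date would mix stages. The percentage of shoot tips yielding fungus on agar suits light colonisation, while qPCR separates heavy loads better. They agree only moderately, and relationships based on DNA may be weaker.

The key calculation is r(H,D) × r(C,D), which predicts the correlation from development alone. Two moderately negative values would give around +0.3, a loose tendency for the best-looking families to be the most colonised. That pattern has only narrow greenhouse support, so I need my own estimates of both terms.

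To see what is left, I'll calculate [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)] and bootstrap families for an interval. A value near zero would mean that timing could account for the association, though it wouldn't establish cause.

March and November will share reference lines, including both parents, but get separate analyses, since stunting ranks can flip with season.

Finally, I'll map H and C separately and compare their loci with those for D, remembering that overlap could be linkage or pleiotropy. If H gives no repeatable loci, I'll map inoculated height without the genetic dwarfs and check that those peaks are absent in controls. Parents will have to qualify on both height and colonisation.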